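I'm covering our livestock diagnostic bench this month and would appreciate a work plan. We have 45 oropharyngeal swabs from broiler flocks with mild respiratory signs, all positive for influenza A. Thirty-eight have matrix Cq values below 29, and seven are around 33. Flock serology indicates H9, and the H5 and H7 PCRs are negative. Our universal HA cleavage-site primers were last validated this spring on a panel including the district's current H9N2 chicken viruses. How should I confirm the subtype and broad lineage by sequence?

Your primers were validated this spring on the district's own H9N2 chicken viruses, which are just what the serology points to. Universal HA pairs become unreliable when they are carried over to lineages they fit poorly. With European pig swabs, for example, an avian-validated pair can miss even strong positives, and pooling one pair per swine lineage is worthwhile. Your host and expected lineage are already covered, so use the universal pair as it stands.

1. Start with the 38 stronger swabs, making sure that every flock is represented if possible. Use the existing extracts if they have been stored properly.
2. Set up the one-step RT-PCR with the primer concentrations and cycling conditions in your validated procedure. Add a known H9 RNA control, an extraction blank and a water control.
3. Check the products on a gel. Proceed if the positive control gives the expected band and both negative controls are blank.
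4. Purify bands of the correct size and send them for Sanger sequencing on both strands.
5. Remove primer sequences and unreliable ends, assemble each consensus, and compare it with avian HA references that include recent local H9 viruses.
6. Attempt the seven weaker swabs if they represent additional flocks or you need individual results. Expect more failures among them because they contain little template. A fresh extraction or a stronger swab from the same flock is the sensible follow-up.
7. Report subtype and broad lineage by flock, following local notification rules. Request longer sequences if anyone needs a precise clade.

Most of the stronger swabs should read well. If several fail despite good controls, try amplifying another segment from those extracts. Success there would be a reason to examine the HA primer sites, but nothing you have described calls for new primers now.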